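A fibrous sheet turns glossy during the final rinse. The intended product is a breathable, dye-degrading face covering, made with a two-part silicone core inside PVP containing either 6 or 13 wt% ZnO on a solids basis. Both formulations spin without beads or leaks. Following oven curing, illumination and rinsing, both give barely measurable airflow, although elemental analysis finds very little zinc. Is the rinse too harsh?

The rinse has probably exposed a problem that began when ZnO met uncured silicone. PVP acts as a mold, so faulty cores look sound until it dissolves and they run together. This can happen with only about 1 wt% ZnO left. Impaired curing and mixing between layers are possible, unconfirmed explanations.

Remake the sheet so that the network is set before any oxide arrives. Using plain PVP as the shell, collect on a 100 °C mesh, hold that temperature for 24 hours, and wash in ethanol three times. Next, weigh out ZnO equal to 4–14% of the sheet's mass and suspend it in isopropanol at 0.1–0.35 mg/mL. Volume is mass over concentration, so 4 mg at 0.2 mg/mL takes 20 mL. Immerse the sheet on its support, graft for two hours under 365 nm light at 5 mW/cm², rinse and dry.

Judge the repair by microscopy and permeability after the last wash, against several zinc-free sheets. If those also turn glossy, investigate your underlying spinning and cure.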